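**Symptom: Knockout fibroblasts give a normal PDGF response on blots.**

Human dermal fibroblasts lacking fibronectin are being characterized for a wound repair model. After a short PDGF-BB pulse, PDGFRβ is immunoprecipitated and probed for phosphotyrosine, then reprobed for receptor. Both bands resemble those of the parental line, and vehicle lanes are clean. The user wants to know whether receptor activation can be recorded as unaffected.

**Explanation:** The receptor band counts molecules from every compartment, whereas added PDGF binds only those on the plasma membrane. Matrix loss can redistribute a receptor while its total holds steady. If half as many are exposed and each is phosphorylated twice as much, the blot looks normal.

**Action:**

1. Plate extra dishes of both lines with the next stimulation. Give them no PDGF, which drives internalization.
2. Treat the intact cells with membrane-impermeable biotin, quench, lyse and collect on streptavidin beads.
3. Divide captured PDGFRβ by captured transferrin receptor to obtain S. Measure total PDGFRβ, T, in the input.
4. Scale S, T and phospho/total (R) to the parental line. Compute R × T/S per replicate, then average.
5. Present this index of phosphorylation per surface receptor beside R and S.

**Verification:** Cytosolic proteins should be absent from the beads, and transferrin receptor should be steady between lines. Support for this correction comes from one other receptor in culture, so let your measurement decide whether PDGFRβ shifts. Equal surface fractions leave the original reading intact.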